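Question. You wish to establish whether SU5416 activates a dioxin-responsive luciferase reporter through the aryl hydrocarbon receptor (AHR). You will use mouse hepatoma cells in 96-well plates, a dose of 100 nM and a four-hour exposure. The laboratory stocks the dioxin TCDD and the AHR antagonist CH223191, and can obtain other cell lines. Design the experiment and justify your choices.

Model answer. Showing dependence means disabling the receptor, and a drug that does so for one ligand may fail for another, however large its excess. Failed blockade then looks like independence. Relying on CH223191 alone could thus wrongly exclude AHR.

In this type of assay, 100 nM SU5416 with 10 µM antagonist can read nearly as high as SU5416 alone, although the response needs AHR. The reason is unknown, and findings vary among laboratories, so I would measure the blockade myself. I would titrate CH223191 against SU5416 and against 1 nM TCDD, including vehicle and antagonist-only wells. If TCDD also escaped, I would troubleshoot the assay. The deciding test would compare AHR-deficient cells with receptor-restored cells, where the response should be absent and recovered respectively. I would confirm this in cells lacking ARNT, the receptor's partner.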